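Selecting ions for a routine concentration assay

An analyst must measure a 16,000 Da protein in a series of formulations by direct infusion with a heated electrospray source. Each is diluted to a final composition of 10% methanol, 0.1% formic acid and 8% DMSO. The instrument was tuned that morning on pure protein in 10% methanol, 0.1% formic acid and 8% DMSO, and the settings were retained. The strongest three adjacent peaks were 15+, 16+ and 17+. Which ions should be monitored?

The analyst should monitor the three ions found during tuning.

A tuning spectrum can mislead when the samples contain an additive that the tuning solution lacked. DMSO is a good example, since at roughly 5–15% it can lower the charge of a protein that acid has already unfolded, by two or three charges near the upper end. The effect is not seen in every laboratory, which is why it is best checked by spraying the protein in the sample solvent.

In this case, the tuning solution already contained 8% DMSO and was sprayed under the assay conditions. Whatever the solvent does to the envelope is included in the observed peaks. Applying a further correction would move the windows away from the strongest signal.

The ordinary calculation therefore applies. With m/z = M/z + 1.007 and an average mass M of 16,000 Da, the 15+, 16+ and 17+ ions lie at 1067.7, 1001.0 and 942.2. The analyst confirms that the tallest peak is included and that neither neighbouring trio has a larger sum, then calibrates and measures as usual.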